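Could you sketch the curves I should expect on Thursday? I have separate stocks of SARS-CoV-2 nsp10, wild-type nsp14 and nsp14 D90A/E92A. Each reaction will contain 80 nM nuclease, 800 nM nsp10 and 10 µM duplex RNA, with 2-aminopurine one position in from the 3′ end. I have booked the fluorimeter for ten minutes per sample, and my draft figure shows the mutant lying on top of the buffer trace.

Draw a quick plateau for wild type and a flat buffer trace, but leave the mutant open. It might lag and then climb slowly, or it might stay flat. Findings differ between labs, with FRET and gels sometimes showing nothing despite plentiful enzyme, and the reason is unknown. You need a pilot.

Book a longer slot first. Your reporter is released by the second excision, so a slow enzyme could spend all ten minutes in its lag. Follow the reactions well past the wild-type plateau at 30°C with 2 mM magnesium, exciting at 310 nm and reading at 380 nm. Take zero from RNA without enzyme.

Include nsp10 alone and each nsp14 alone, at the concentrations used in the mixtures. If the mutant mixture rises while its components stay flat, that supports intrinsic activity, though it cannot exclude wild-type carryover. If one component rises comparably, suspect contamination.

Compare lags and subsequent slopes per unit enzyme, and examine the same stocks by gel or FRET. Your legend should state whether activity was detected, under what conditions, and with what detection limit.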